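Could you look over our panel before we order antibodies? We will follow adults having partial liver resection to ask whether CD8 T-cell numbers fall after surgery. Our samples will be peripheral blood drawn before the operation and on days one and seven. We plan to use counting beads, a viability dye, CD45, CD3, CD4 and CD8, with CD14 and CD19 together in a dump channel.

Your panel suits these samples. The item I paused over was CD14, because in human liver tissue some true CD8 T cells carry it. Dumping it there lowers the count and removes strong cytokine producers. The reported frequency differs among laboratories, so people staining liver digests should read CD14 separately and check their own material.

Although your patients are having liver surgery, every tube you stain will contain blood. CD14-positive CD8 T cells are usually rare in the circulation, so the conventional dump loses little.

1. Stain a known volume of blood, and add beads according to the manufacturer's instructions.
2. Select live CD45+ singlets with lymphocyte scatter.
3. Exclude events in the CD14/CD19 channel.
4. Gate CD3+CD8+CD4− cells, and use the bead count to calculate cells per microlitre.
5. Handle all three draws alike, and compare each patient with their own baseline.

Go ahead and order the antibodies as listed.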